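Placed on a rotating rod, a rat recovering from spinal injury may not even close its forepaws, although they work perfectly well. The stopwatch records zero, just as it would for an animal unable to stand. Because the test needs cooperation on top of skill, it makes recovery look worse than it is.

Measurements that bundle two requirements lose whatever meets only one. In cancer immunology, what gets lost can be a warning.

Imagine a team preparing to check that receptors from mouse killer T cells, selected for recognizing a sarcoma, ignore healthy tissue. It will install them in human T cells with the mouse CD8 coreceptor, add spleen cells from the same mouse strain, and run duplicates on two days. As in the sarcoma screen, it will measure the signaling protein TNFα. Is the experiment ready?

The team wants to know whether a receptor recognizes healthy cells, but its stopwatch runs only if recognition also prompts TNFα production. That probably takes more stimulation than healthy cells often provide. A receptor that reacts against the body could thus be labeled tumor-specific, and repeating the test would repeat the mistake.

The experiment needs one addition. Killer cells also respond by releasing granules, briefly exposing a protein called CD107a, and this signal can be clear against spleen cells when TNFα is scarcely detectable. How often that happens is unknown. The team should add fluorescent CD107a antibody when the cells are mixed, add the transport blockers brefeldin A and monensin an hour later, and measure both signals at five hours. A reproducible rise in either should flag the receptor, and missing TNFα alone should never clear it.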